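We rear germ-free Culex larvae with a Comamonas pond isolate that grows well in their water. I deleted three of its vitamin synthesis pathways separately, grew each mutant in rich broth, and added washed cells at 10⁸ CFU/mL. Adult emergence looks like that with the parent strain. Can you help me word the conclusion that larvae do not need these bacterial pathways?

That conclusion could dismiss pathways that matter. Your larvae received a large meal of broth-grown cells, which may have contained the very vitamins in question.

Repeat with every strain near 10³ CFU/mL, so that bacterial biomass is built on the larval diet, and run 10⁸ alongside for rescue. This advice comes from limited work with E. coli in Aedes, so pilot your parent strain first. Plate water and washed larvae throughout. Impaired development despite normal counts implicates the pathway, whereas sparse bacteria leave the question open and call for intermediate doses.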